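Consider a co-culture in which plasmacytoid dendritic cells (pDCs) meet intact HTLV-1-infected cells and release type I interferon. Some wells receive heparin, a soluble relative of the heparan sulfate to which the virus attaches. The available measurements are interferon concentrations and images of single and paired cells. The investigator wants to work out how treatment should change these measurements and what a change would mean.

Most people would begin with competition: heparin occupies virions, fewer attach, and interferon falls. That assumes accessible virions. Here they lie in a surface matrix, the viral biofilm, which pDCs sense through contact. As rough bookkeeping:

Interferon ≈ contacts × stimulus per contact × pDC responsiveness.

If the matrix shields virions, heparin barely lowers the second term. If its many charges link matrix to pDC, it raises the first. The prediction therefore becomes more interferon, and each term suggests a measurement.

1. The expression presumes contact, so verify that infected-cell supernatant and cultures divided by a 0.4 µm transwell give little response.
2. To isolate responsiveness, apply a soluble TLR7 agonist with and without heparin.
3. To obtain the product, combine about 20,000 cells of each type across a heparin titration including zero and 50 U/mL. Read interferon at 20–24 hours.
4. To obtain contacts, run parallel low-adherence wells with fluorescent infected cells. At 4–5 hours, harvest gently, fix, stain for CD123 and image about 8,000 events, verifying conjugates. At a constant input ratio, frequency = conjugates / (conjugates + single pDCs + single infected cells).
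5. To remove pairing, stimulate with isolated biofilm. Add heparin only after extraction, since it may otherwise loosen the matrix. An increase here means pairing is not the whole explanation.
6. To show that inhibition is detectable, include the envelope's receptor-binding domain.
7. Transmission appears nowhere in the expression, so measure it separately with reporter T cells. It can stay level while sensing rises.

Other terms may differ between donors and infected lines, so compare within each. If contacts and interferon rise while responsiveness holds steady, the data support adhesion. Shielding and bridging remain inferences from limited evidence, so take the effect size from your own titration.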